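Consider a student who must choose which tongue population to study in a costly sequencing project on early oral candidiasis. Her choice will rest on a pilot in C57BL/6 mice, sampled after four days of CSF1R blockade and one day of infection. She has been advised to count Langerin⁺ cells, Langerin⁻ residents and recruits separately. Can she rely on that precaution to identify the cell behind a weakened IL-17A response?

She can rely on it to show which populations shrink, with residents as an estimate, but it cannot establish which one controls IL-17A. A macrophage that survives blockade and stops working is still counted.

The precaution is nevertheless essential. Under these conditions Langerin⁺ dendritic cells are depleted, and the overall Langerin⁻ macrophage-like population shows no clear reduction. Assuming ordinary macrophage depletion could direct her whole budget at the wrong cell.

She should resolve live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, then distinguish Ly6C⁻CCR2⁻ residents from Ly6C⁺CCR2⁺ recruits in each Langerin⁻ fraction. Each absolute count is compared with that of infected animals given isotype, and the Langerin⁺ deficit confirms effective treatment. Since recruits may lose their identifying markers, she also needs uninfected animals with and without blockade.

Before building the project on dendritic cells alone, she should test their role with a Langerin-specific intervention. For sorting, EpCAM can stand in for Langerin. If residents decline too, she should budget to sequence both populations. If residents hold and the specific intervention reproduces the IL-17A defect, she should sequence the Langerin⁺ cells first.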